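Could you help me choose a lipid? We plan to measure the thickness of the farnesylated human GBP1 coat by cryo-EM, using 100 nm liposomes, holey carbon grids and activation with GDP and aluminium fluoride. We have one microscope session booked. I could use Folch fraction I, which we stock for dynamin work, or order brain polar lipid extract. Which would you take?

Your protein has two places to hide its greasy anchor: in a bilayer, or among the anchors of its neighbours. Whenever self-assembly competes with binding like this, activation can succeed while the intended surface stays empty.

For GBP1, the competing product is a soluble polymer with the farnesyl groups inside, and lipid composition decides which forms. You could spend your session imaging polymer discs, about 59 nm across, and even measure them as small coated vesicles.

Order the polar extract. Folch can give mostly free discs and stacks beside bare liposomes. Negative charge doesn't ensure binding, since adding 10% phosphatidylserine or PI(4,5)P2 fails to help, whereas 25% cholesterol restores it for unknown reasons. Results are mixed between labs, so test your batch before the session.

Mix 10 µM protein with 0.5 mg/ml liposomes in magnesium-containing buffer, add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, and leave for 10–15 minutes at room temperature. Check that activation raises FRET from Alexa Fluor 488 near the C-terminus to 0.5% rhodamine-PE in the membrane. Then measure only fringes that follow a vesicle's outline.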